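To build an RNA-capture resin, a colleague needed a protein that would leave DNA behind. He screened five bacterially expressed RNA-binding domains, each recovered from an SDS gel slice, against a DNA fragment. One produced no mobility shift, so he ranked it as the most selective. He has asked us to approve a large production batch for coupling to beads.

Hold the order. His favorite may simply carry the most bacterial RNA, which can survive gel purification and hide DNA binding. He should reassay every candidate with and without RNase pretreatment, including RNase-plus-DNA and probe-free protein lanes. Each treated sample must remain soluble and be clear of RNA by gel and by A260/280 after cleanup (approximately 0.5–0.7). Where digestion leaves RNA or precipitates a domain, he should try anion exchange or urea washes on a column followed by refolding. Only soluble, RNA-free preparations should decide the ranking.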